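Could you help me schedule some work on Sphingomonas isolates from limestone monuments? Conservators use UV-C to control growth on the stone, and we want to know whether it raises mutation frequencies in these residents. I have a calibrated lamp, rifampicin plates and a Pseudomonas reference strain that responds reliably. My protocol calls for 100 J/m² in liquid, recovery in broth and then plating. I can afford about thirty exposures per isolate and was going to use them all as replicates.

Spread those exposures over several doses, with most at the low end. In pseudomonads, 100 J/m² can hide a response that reaches severalfold or even tens of times background at a much gentler dose. The likely cause is that mutants are lost to killing, while regrowth makes the culture look healthy. Thirty replicates would repeat that error, and your reference strain could respond perfectly throughout.

The evidence comes from a handful of Pseudomonas strains and fixes neither an ideal dose nor a safe survival level. You will need to find the range for Sphingomonas as follows.

1. Grow six independent cultures per isolate to mid-exponential phase, and divide each among 0, 2, 5, 10, 20 and 100 J/m². Keep UV-sensitive isolates in the set, as they may be highly mutable.
2. Use the same medium, cell density and liquid depth every time, and disperse clumps, which shield cells.
3. Put controls with and without the error-prone polymerase Pol V through the whole series.
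4. Plate a sample of each suspension immediately. Survival is its viable count divided by that of the unexposed portion.
5. Regrow the rest in the dark overnight, or longer for slow growers, and plate with and without rifampicin. Divide resistant cells by viable cells to obtain mutant frequency.
6. Divide the median frequency at each dose by the unexposed median to obtain induction. Use a rank-based test and correct for multiple comparisons.
7. Move the range down if 2 J/m² gives the largest response or still kills heavily. If nothing dies anywhere, check lamp output and shielding. Should both be in order, your isolates may be tolerant enough to need larger doses.

Give the conservators induction, dose and survival together. A clear increase at any dose counts, but say "not detected" only when low doses with good survival were also negative. A negative at 100 J/m² alone is inconclusive and does not tell you which polymerases an isolate has.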